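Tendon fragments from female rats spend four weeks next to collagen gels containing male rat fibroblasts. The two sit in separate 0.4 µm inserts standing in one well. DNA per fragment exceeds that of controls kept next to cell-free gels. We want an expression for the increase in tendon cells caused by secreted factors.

Write measured DNA as D = R + S, where R belongs to the tendon and S to cells from the gel. Subtracting the control value C gives

D − C = (R − C) + S.

Simple subtraction thus assumes S = 0. Yet fibroblasts may colonize a neighboring insert within roughly three weeks, despite fine membranes, and resemble tendon outgrowth.

To find S, photograph each fragment before rinsing, then extract it with its surface layer. Measure the male DNA fraction f by quantitative PCR for a Y-linked target, normalized to an autosomal one. Calibrate with source DNA, unexposed tendon DNA and mixtures. Since S = fD,

tendon DNA gain = (1 − f)D − C.

Wherever f exceeds background, even this corrected gain could result from contact. Report the fraction of such wells, compare effects with and without them, and see whether filtered conditioned medium reproduces the gain.

Evidence for crossover is thin and mixed across labs, so S may be zero in your system. Measure f to find out, or state that contact was not excluded.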